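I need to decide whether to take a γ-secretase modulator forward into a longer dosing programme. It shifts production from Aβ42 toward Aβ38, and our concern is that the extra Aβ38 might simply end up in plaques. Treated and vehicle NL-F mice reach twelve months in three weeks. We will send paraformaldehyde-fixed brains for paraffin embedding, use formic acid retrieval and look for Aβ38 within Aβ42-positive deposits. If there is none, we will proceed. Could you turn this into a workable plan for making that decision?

Your decision rests on a negative stain, and this preparation can produce a false one. In NL-F mice, paraformaldehyde followed by formic acid can leave plaque Aβ38 undetectable while Aβ42 looks normal. Both groups could appear clear whatever the drug does. Use Bouin's fluid, which gives solid plaques and can reveal that Aβ38.

1. Mix saturated aqueous picric acid, 37% formaldehyde and glacial acetic acid at 15:5:1. Keep picric acid wet, since it is explosive when dry. Davidson's fluid is an alternative in NL-G-F mice, but is untested in your line.
2. Perfuse with PBS and immerse immediately for one day, starting with twenty tissue volumes at room temperature. Reserve separate tissue beforehand for any RNA work, which acidic fixatives compromise.
3. For a few mice in each group, fix the opposite hemisphere in paraformaldehyde.
4. Process through 70%, 80% and 90% ethanol, three changes of absolute ethanol and three of xylene, for an hour each. Embed and section at about 6 µm.
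5. Dewax and apply 98% formic acid for four minutes.
6. Double-label Aβ38 and Aβ42, and stain neighbouring sections with an N-terminal Aβ antibody. Confirm dense cores with thioflavin S on adjacent sections that have had no formic acid.
7. Image the paired hemispheres at identical settings and compare their plaque edges and Aβ38 signal. Differences within a pair reflect preparation.
8. Compare drug with vehicle using only the Bouin's tissue.

The evidence for the fixative effect is qualitative, with no known effect size, so you cannot correct paraformaldehyde readings afterwards. Your pairs will show how much it matters here. More plaque Aβ38 in treated mice would support your concern. Its absence is informative only if the same staining run detects Aβ38 in known positive tissue, ideally Bouin's-fixed knock-in brain. Do not advance the compound on blank paraformaldehyde sections.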